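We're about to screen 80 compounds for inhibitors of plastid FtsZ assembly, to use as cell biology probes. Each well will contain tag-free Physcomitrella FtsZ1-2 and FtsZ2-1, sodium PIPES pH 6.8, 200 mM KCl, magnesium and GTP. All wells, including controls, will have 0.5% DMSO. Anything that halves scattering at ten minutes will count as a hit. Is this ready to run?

Solvent differences are what people usually query in a screen, but your DMSO is matched throughout. My concern is that the untreated control is assumed to work because its conditions are customary for the protein family. An individual member may be insoluble under those conditions. Its signal then comes from a different process, and every treatment gets scored against that process without anyone noticing.

Your control wells would scatter because of aggregated FtsZ. A true assembly inhibitor could leave that signal untouched and be discarded, while a detergent-like compound that disperses clumps could top your list.

So change the buffer before using the library. Both recombinant moss proteins aggregate at the near-neutral pH that suits E. coli and Arabidopsis FtsZ. Raising KCl also precipitates them, and sodium inhibits their activity. Why they differ isn't known, and a more chloroplast-like mixture isn't the answer. Purify them in alkaline glycine buffer, starting at pH 9.5, and screen in 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.

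Begin with a pilot plate at 25 °C, using 7.5 µM total protein and your DMSO, with and without 5 mM GTP. Include compound-only wells, since some compounds may behave differently at this pH. Go on to the full screen once the rise in scattering depends on GTP and a stained grid confirms filaments.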